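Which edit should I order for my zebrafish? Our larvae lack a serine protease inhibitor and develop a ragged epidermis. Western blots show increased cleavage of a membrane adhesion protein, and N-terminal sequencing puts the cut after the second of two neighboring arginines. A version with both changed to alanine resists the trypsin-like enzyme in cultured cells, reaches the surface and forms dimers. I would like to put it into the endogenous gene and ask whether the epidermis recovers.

Order a single glutamine substitution at the second arginine. The extra change may add little resistance, yet it can produce a fish resembling the adhesion protein knockout, whose bad skin would look like failed rescue. Surface delivery and dimers do not rule this out.

Before interpreting any rescue, raise homozygotes that have the inhibitor. Compare their survival, skin sections and dye uptake with wild types and with knockouts of the substrate and of the protease. A match to the substrate knockout makes the line unsuitable. A match to the protease knockout hints that healthy skin needs some cleavage. Assess rescue at a stage before the edit causes trouble of its own.

Check resistance in larvae, since culture can conceal leftover cutting. On one blot, divide cleaved by intact signal for healthy fish (H), inhibitor mutants (D) and edited inhibitor mutants (K). The fraction of excess cleavage removed is (D − K)/(D − H). Alter the first arginine only if much of the excess remains.

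This guidance derives from one mouse protein, so let those controls decide whether it holds in fish.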